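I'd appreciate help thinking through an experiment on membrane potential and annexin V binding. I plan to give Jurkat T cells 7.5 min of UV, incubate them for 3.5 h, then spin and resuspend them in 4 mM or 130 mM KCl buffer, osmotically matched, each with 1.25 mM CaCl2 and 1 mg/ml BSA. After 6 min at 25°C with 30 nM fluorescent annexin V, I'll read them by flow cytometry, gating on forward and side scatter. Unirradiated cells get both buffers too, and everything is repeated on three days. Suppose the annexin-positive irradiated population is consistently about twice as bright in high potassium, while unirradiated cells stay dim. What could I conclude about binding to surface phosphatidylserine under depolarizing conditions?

Scatter gating does not exclude every leaky cell, and leaky cells can admit labelled protein. For that to explain your result, though, uptake would have to rival the entire specific signal and differ between buffers. At 3.5 h after UV, most annexin-positive Jurkat cells should still have intact membranes. Both buffers receive the same irradiated population, and six minutes in osmotically matched potassium is very unlikely to rupture many more. Passive entry of 30 nM probe also contributes little beside its concentration on a phosphatidylserine-rich surface, particularly with BSA limiting sticking. Nonspecific uptake is therefore not a credible source of a reproducible doubling.

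You could conclude that depolarizing, high-potassium conditions increase annexin V binding to the exposed phosphatidylserine of apoptotic cells about twofold at this probe and calcium concentration. The dim unirradiated cells show that the buffer does not itself make healthy cells stain. This fits modulation of binding by membrane potential, with the twofold figure describing the amount bound, which need not equal the change in affinity.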